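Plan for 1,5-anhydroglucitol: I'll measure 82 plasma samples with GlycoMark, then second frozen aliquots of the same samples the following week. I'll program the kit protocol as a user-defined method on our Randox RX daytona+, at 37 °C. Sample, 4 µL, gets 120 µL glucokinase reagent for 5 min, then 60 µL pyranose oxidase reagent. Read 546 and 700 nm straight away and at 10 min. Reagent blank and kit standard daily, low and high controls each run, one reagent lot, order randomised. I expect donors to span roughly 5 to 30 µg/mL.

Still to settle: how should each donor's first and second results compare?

Let's trace what could differ between the two weeks. Glucokinase removes glucose from the reaction, then pyranose oxidase acts on 1,5-anhydroglucitol to make the peroxide that generates colour. Plasma is an intended sample type, and 5 to 30 µg/mL is comfortably within the working range.

We should consider whether a user-defined method on the daytona+ could add bias or scatter. The chemistry needs accurate pipetting, 37 °C, consistent timing and the right wavelengths, all routine for a clinical analyser. The standard passes through the same optics and timings as the samples, cancelling most instrument differences. Any remaining constant bias would affect both results alike. To spoil the agreement, imprecision would have to reach several µg/mL, whereas we would roughly expect a few percent, and the controls would reveal a problem that large.

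We could also ask about storage, but this is a very stable polyol, and the second measurement uses a separate frozen aliquot. An extra week should have a negligible effect. One reagent lot, daily calibration and randomised order leave little room for drift.

Each donor's two results should therefore agree closely, roughly within 5%, or about 0.5 to 1.5 µg/mL across the range, with proportionally more scatter at the bottom. Plotting second against first should give a slope near one, an intercept near zero and a correlation probably above 0.98. The mean difference should be near zero. That will establish repeatability between runs, although it will not by itself establish absolute accuracy.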